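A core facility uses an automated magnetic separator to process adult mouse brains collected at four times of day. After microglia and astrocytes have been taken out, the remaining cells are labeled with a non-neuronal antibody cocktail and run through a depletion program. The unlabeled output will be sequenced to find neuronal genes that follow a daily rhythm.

Any magnetic separator releases insufficiently labeled cells. If these supply a fraction f of the RNA, a gene's measured level is

M = (1 − f)N + fC,

where N and C are its neuronal and contaminant levels. A shift in f therefore changes M by Δf(C − N), which can create an apparent rhythm while neurons stay constant.

It follows that f must be small. The cocktail can deliver 90% purity or more, but laboratories' results vary, so first measure Cldn5 and Pecam1 (endothelium) and Olig2 (oligodendrocytes) against Map2 by RT-qPCR. If endothelium remains, add about 10 µL of CD31 MicroBeads per brain alongside the anti-biotin beads. If oligodendrocytes remain, try anti-O4 depletion beforehand.

Because PCR roughly doubles its product each cycle, relative endothelial signal scales as 2^(−D), where D = Ct(Cldn5) − Ct(Map2). The beads' benefit is poorly documented, so run a divided sample on your instrument and look for a higher D with them.

Finally, measure recovery, which may be only tens of thousands of cells. With under about 100 ng of RNA, use the same low-input preparation at every time point.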